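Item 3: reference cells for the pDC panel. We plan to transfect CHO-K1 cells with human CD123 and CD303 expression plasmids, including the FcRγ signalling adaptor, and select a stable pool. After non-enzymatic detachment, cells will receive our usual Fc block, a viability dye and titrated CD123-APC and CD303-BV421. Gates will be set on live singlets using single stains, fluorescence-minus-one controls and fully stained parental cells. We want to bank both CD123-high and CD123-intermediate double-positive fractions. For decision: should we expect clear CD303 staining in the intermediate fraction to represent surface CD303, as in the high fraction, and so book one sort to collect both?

A stable pool contains cells with different integration sites and different amounts of each construct, so CD123-intermediate cells need not be scaled-down versions of the high ones. Some may carry less CD303, or less of the FcRγ that supports its surface expression. That could change the proportion of double positives in each fraction. It would not change what a positive signal means, because CD303 is measured directly on each cell, and those that fail to display it will fall outside the gate.

The question is then whether anything else could produce clear BV421 signal specifically in the intermediate cells. Protein retained inside the cell is inaccessible to antibody in an intact, unpermeabilised sample, and the viability dye excludes leaky cells. Singlet gating deals with a CD303-positive cell stuck to a CD123-positive neighbour. CHO autofluorescence in the violet channel and ordinary antibody sticking will both show in the fully stained parental cells. Those cells do lack the introduced FcRγ, but this is a signalling chain with no antibody-binding domain, so adding it does not by itself create an Fc receptor. They remain a fair negative, and Fc block is included anyway.

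Optical background can also differ with CD123 brightness. However, APC and BV421 are excited by different lasers and emit far apart, and any spreading from APC would be worse in the high fraction than in the intermediate one. The control lacking CD303 antibody shows that background across the whole CD123 range. Both fractions also come from the same tube, with the same titrated antibodies, and non-enzymatic detachment spares their epitopes equally. Expression may drift during later culture, as in any pool, but that has no bearing on what the staining means on the day, and separate sorts would not prevent it.

Clear staining above the planned controls can be read as surface CD303 in the intermediate fraction just as in the high one. Book one sort and collect both.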